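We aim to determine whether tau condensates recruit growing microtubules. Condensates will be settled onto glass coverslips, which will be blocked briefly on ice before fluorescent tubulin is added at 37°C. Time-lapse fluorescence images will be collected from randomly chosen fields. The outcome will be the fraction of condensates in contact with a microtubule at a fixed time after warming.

The primary comparison will be between condensates and latex beads of similar diameter. On hydrophilized Formvar electron microscopy grids, microtubules forming at 37°C stick to the bare support despite a short cold block. Should our glass behave similarly, a raw contact fraction would overstate recruitment.

1. We will first image blocked coverslips without condensates to learn whether they retain microtubules. These images will also reveal any bright particles in the tubulin that should be excluded from scoring.

2. The candidate block comes from Formvar, where it gives an incomplete reduction, and the pilot will show whether it helps on glass. It begins on ice with 10% goat serum for 10 minutes, followed by 5% bovine serum albumin for 3 minutes, both in 20 mM Tris-buffered saline, pH 7.5. Coverslips are rinsed with cold tubulin buffer and returned to 10% goat serum for 15 minutes at 37°C. Each serum step includes 1:100 protease inhibitor cocktail.

3. Because duration could matter as much as temperature, duplicate empty coverslips will receive the final step either warm or on ice, with unblocked coverslips for reference. After matched rinses and 5 minutes at 37°C in a shared tubulin mix, we will count microtubules in ten random fields apiece. If blocking helps, we will use the warm version unless the cold one equals it.

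4. We will confirm that condensates survive the chosen treatment, since buffer exchanges can dissolve them. Any adjustment will apply to all coverslips.

5. In each independent experiment, condensates and beads will be settled in separate chambers, blocked identically, and given the same tubulin.

6. For each chamber, we will divide objects touching a microtubule by all objects scored. We will report both fractions and their difference, with a confidence interval across experiments.

Since beads only approximate a condensate's incidental contacts, we will declare recruitment only if the condensate fraction is clearly and consistently greater.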